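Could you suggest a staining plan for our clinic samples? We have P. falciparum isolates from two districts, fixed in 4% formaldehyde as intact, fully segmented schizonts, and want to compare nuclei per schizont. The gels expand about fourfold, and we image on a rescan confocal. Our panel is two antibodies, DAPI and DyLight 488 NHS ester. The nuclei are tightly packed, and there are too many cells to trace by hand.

Most people would dilute that ester in protein-free PBS to avoid competing amines, but this highlights dense organelles and leaves the borders you need faint.

Put 3% BSA in the staining mix itself, with 10 µg/mL dye in PBS. A prior block is insufficient. You should then see red cell, parasite and nuclear membranes. Subtract that image from DAPI to separate adjacent nuclei, then generate automatically thresholded 3D surfaces and review them.

This isn't widely validated, so try both buffers on pieces of one gel first, looking for rings around the nuclei.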